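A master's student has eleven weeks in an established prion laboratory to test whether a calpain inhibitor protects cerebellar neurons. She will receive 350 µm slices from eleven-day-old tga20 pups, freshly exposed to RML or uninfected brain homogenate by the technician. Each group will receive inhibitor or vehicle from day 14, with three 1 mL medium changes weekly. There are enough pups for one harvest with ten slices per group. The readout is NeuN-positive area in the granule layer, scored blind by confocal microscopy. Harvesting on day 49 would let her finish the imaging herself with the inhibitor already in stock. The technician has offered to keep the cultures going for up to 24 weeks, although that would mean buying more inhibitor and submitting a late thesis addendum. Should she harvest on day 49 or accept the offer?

The main way day 49 could fail is by arriving before there is any neuronal loss to prevent. That would be a serious concern in wild-type tissue, but tga20 mice overexpress PrP severalfold, and their RML-infected cerebellar slices typically show substantial granule cell loss by about six to seven weeks. The harvest falls in that window, after five weeks of treatment. Waiting much longer would not necessarily sharpen the comparison, since ageing controls can deteriorate and a drug that delays death may appear ineffective once treated slices catch up.

The inoculum supplies more than prions, including lipids and debris that can injure a fresh slice, but the uninfected homogenate controls for that. The solvent, if it is DMSO, can affect both survival and prion accumulation, but vehicle groups receive it too and will show whether degeneration still occurs. Medium changes replenish nutrients and remove released material as well as delivering drug, and they do so equally in all groups. Slicing itself activates calpain, but treatment starts on day 14, after the acute injury has largely settled.

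The inhibitor could also preserve NeuN staining or improve survival regardless of infection. The uninfected inhibitor group would reveal such a general effect. It might inhibit cathepsins or alter prion levels as well, which limits claims about mechanism, but longer culture would not resolve that, and the question is whether the compound protects. Ten slices per group, scored blind, is a reasonable size for detecting substantial rescue, and extra weeks would add no replicates.

Day 49 leaves four of her eleven weeks for staining, imaging and analysis, using drug already in stock. The extension costs money and time without correcting any identifiable weakness. With high confidence, she should harvest on day 49 as planned.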